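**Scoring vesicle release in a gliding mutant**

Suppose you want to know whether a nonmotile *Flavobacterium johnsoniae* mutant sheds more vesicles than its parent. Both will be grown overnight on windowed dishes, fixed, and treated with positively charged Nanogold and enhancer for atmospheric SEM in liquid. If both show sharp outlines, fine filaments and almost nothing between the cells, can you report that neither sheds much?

**Diagnosis:** You cannot conclude that. Gold alone leaves released vesicles indistinct even in heavily shedding strains, however good the cells look. The fraction missed is unknown, so no correction factor is available.

**Fix:** Carry the enhanced samples through the entire modified NCMIR counterstain in a fume hood, with double-distilled water rinses between treatments.

1. Wash with pH 7.4 buffer containing 0.15 M cacodylate and 2 mM calcium chloride.
2. Stain for 20 minutes with 2% osmium tetroxide and 1.5% potassium ferricyanide in that buffer.
3. Give 20 minutes in filtered 1% thiocarbohydrazide, then 30 minutes in 2% aqueous osmium tetroxide.
4. Hold overnight at 4 °C in 2% uranyl acetate.
5. Finish with 2 minutes in 0.4% lead citrate, and view in glucose solution.

**Confirmation:** Prepare a known heavy shedder with and without counterstain, plus a stained dish of medium alone. Particles in that blank, or no vesicles either way, call for negative-stain TEM. If the blank is clean and counterstaining brings out vesicles, score mutant and parent from counterstained dishes only.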